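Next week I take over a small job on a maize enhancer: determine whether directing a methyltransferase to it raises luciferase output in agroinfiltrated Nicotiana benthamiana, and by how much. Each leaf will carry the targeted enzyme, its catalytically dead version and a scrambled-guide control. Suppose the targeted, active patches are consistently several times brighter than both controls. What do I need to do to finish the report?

I know these assays can mislead when the methyltransferase appears to do nothing. With one methylation-activated Arabidopsis element, an unchanged leaf reporter can still dim markedly under targeted demethylation. The possible reasons are that the leaf has already saturated the response or that the fusion is too weak to move it.

In my case, though, the signal rises. The reporter therefore has room to respond, and the enzyme is effective enough to make it respond. Neither explanation for a hidden effect applies, and I have no flat result to interpret. The planned controls already tie the increase to catalysis and targeting.

So I'll do the ordinary analysis. I'll measure equal areas in each patch, subtract background, and divide the active, targeted signal by each control on the same leaf. I'll average log ratios within plants, then calculate the mean and confidence interval across plants.

I'll report that the targeted methyltransferase increases this enhancer's reporter activity, give the fold change against both controls, and hand in the report.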